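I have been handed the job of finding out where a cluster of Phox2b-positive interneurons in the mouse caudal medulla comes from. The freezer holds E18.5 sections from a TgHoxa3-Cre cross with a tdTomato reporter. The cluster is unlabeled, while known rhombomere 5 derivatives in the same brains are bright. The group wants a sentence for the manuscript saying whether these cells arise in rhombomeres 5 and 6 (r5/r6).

Before I write "outside r5/r6," I need to know that Cre reached all of that territory. TgHoxa3-Cre recombines r5 and rostral r6 but misses caudal r6, a plausible source for this cluster. My bright r5 cells cannot expose a gap in another region.

I will make MafB-Cre, which covers all of r6, the main test. I will cross it, TgHoxa3-Cre and Egr2-Cre separately to one nuclear reporter. Evidence on the exact edges is limited, so I will measure each driver's reach behind the Egr2-Cre r5 stripe in matched E11.5 embryos. Then, for each animal, I will divide the cluster's reporter-positive, Phox2b-positive cells by all its Phox2b-positive cells.

Labeling by all three indicates r5, by both broader drivers without Egr2-Cre indicates rostral r6, and by MafB-Cre alone suggests caudal r6. I must also check that the neurons do not switch on Cre after differentiating. Only a MafB-Cre negative with verified coverage would support another origin.

For now, my sentence is that the cells are not derived from r5 or rostral r6, with caudal r6 untested.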